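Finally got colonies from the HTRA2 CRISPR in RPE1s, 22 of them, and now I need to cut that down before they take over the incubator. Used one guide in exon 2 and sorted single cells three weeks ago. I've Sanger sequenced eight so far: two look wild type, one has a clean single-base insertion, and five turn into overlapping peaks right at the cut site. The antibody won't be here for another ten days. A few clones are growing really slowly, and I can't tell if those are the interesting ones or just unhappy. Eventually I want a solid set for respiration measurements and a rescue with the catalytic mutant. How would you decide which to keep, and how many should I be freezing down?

I'd aim to finish with three independent knockouts and two wild-type clones, plus the parental line. Freeze one or two vials of every plausible clone as soon as it fills a six-well, so you can clear the incubator without gambling before the antibody arrives.

Sequence the other fourteen, and run all the traces through ICE or TIDE against a parental trace. Your five mixed traces are promising, since overlapping peaks usually just mean two different alleles. RPE1 is near diploid, so keep clones with two frameshifts at roughly equal proportions. Set aside edited clones retaining a wild-type or in-frame allele, and those with three or more alleles, which are probably mixed colonies. Amplicon sequencing will settle any ambiguous favourites. The clean insertion is a good candidate too, but could hide a large deletion on the other allele, so check it with a longer PCR.

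Keep the slow growers and let genotype decide. HTRA2 loss could slow them, but so can single-cell cloning, and picking only vigorous clones risks selecting for compensation. Leave them in small wells with half conditioned medium, and take DNA at their next split.

Carry the best six or so and your two wild types forward to the western, looking for truncated products as well as loss of the mature band at about 36 kDa. Then test the finalists for mycoplasma and bank five to ten early-passage vials each. If you get fewer than three nulls, subclone a mixed colony rich in frameshifts.

Measure respiration in all three knockouts, normalised to cell number, and rescue one or two with empty vector, wild-type HTRA2 and S306A at matched, near-endogenous levels. Keep the N terminus untagged for import, and silently mutate the guide site if Cas9 is still expressed. Check your selection marker before cloning, because hTERT RPE1 cells are hygromycin resistant and often tolerate puromycin.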